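Can restricting food stop more than you intended? Worm larvae tolerate great dilution of live bacteria, yet may never mature if a ration of heat-killed bacteria is merely halved. Heating probably destroys essential nutrients. A restriction imposed for one purpose can thus expose a need that nobody counted.

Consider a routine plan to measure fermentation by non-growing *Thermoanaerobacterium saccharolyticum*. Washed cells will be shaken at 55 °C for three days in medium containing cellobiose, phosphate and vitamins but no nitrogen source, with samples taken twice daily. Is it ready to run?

This plan also trusts a restriction to have only one effect, although the missing material may support other functions. Nitrogen omission matches the reduced ration, and fermentation matches maturation, so capacity could read low. In *Clostridium thermocellum* it does: fermentation stalls after about 24 hours with half the cellobiose unused, possibly because glycolytic enzymes require ammonium. Whether this species behaves similarly needs checking.

First pilot a sulfur-limited culture alongside. For *C. thermocellum*, that means retaining urea, omitting sodium sulfate, cutting cysteine to 0.01 g/L and allowing about one doubling. Confirm that OD plateaus, then compare rates in successive intervals, deducting half the moles of glucose released from the moles of cellobiose consumed. If only the sulfur-limited cells keep fermenting, adopt their medium.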